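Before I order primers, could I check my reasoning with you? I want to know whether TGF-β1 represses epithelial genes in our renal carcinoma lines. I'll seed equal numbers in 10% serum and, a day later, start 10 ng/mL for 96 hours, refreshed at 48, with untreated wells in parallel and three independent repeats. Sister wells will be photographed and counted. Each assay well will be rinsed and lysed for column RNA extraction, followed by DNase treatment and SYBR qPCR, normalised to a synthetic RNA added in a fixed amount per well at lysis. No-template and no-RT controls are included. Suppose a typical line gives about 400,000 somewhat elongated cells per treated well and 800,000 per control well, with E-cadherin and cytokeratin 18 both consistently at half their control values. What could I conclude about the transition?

You couldn't conclude that either gene is repressed, because those numbers are just what unchanged expression per cell would give.

The first thing I wonder is whether four days of TGF-β1 has slowed growth or killed cells, and your counts say it has done something of that kind. That needn't matter for qPCR if the reference falls along with cell number, but yours doesn't. A fixed spike per well corrects for extraction and reverse transcription losses, leaving you with transcripts per well. Half as many cells, each with its usual amount of E-cadherin mRNA, give half the signal. Dividing the expression ratio of 0.5 by the cell ratio of 0.5 gives 1.0 for both genes. Three repeats would simply reproduce this, and the no-template and no-RT controls wouldn't reveal it.

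The elongation is suggestive, but cells at half the density have more room to stretch out, so it can't establish a transition alone.

I'd keep the spike as a recovery check, divide by the sister-well counts, and order primers for two or three reference genes, such as TBP, RPLP0 and PPIA, checking that they stay stable with treatment. Add vimentin, fibronectin and SNAI1, plus SERPINE1 to confirm signalling, and seed some controls more thinly so that they finish at the treated density. If the epithelial transcripts then fall per cell while the mesenchymal ones rise, you'll have evidence for a transition.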